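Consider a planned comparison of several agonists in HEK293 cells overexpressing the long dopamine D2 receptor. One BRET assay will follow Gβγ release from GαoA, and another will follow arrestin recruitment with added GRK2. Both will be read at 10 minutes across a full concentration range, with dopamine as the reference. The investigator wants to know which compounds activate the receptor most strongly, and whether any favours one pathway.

Start with binding. At concentration A, an agonist with functional dissociation constant KA occupies a fraction A/(A + KA) of the receptors.

Multiply by τ, its efficacy in that system, to obtain the stimulus S = τA/(A + KA). The value of τ reflects receptor number and coupling as well as the ligand.

Let the readout saturate as S^n/(1 + S^n). With system maximum Em and slope n, substitution gives the operational model:

Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]

At very high A, the fractional response approaches τ^n/(1 + τ^n). For illustration, take n = 1 and τ values of 200 and 20. The plateaus are nearly 100% and about 95%. Divide both τ values by a hundred, and the plateaus become 67% and 17%. The same tenfold difference is hidden in one readout and obvious in the other.

Such receptor reserve is the most likely reason that very weak D2 agonists can match dopamine at GαoA while their potencies remain far apart. Arrestin maxima, in contrast, run from roughly a tenth of dopamine's to full. A tall GαoA curve beside a short arrestin curve therefore does not demonstrate bias.

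Labs do not all find the same GαoA behaviour, so first titrate dopamine and the weak agonist aripiprazole to about 10 µM in both assays. Then one route to assessing bias is as follows.

1. Fit each pathway to the model, sharing Em and n across agonists.
2. Obtain each ligand's log(τ/KA).
3. Subtract dopamine's value in that pathway to get Δlog(τ/KA).
4. Subtract the arrestin difference from the GαoA difference to get ΔΔlog(τ/KA).
5. Test this against zero, carrying the errors through. Its antilog is the fold bias.

Report any surviving bias specifically against GαoA, since it can be undetectable against Gαi1. Unless aripiprazole is clearly partial at GαoA, take the efficacy order from arrestin maxima.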